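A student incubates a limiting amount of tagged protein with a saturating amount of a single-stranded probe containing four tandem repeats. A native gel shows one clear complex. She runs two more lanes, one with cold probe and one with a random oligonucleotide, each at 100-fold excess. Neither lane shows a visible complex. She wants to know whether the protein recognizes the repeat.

Question 1. The customary reading is that the protein ignores sequence, yet these lanes cannot show that. Why not?

Answer. Under her conditions, the fraction of signal left is about 1/(1 + x/r), where x is the fold excess and r is the competitor's dissociation constant (Kd) divided by the probe's. Cold probe leaves about 1%, and a tenfold weaker competitor leaves about 9%. Both lanes can look empty. Competition also compares only the DNAs present, and she never offered the complementary strand, which could bind far more tightly.

Question 2. What experiment should she do next?

Answer. Above all, she should measure binding directly to each strand separately, the duplex, and scrambles matched for length and composition. She should also vary repeat number at fixed length to find where binding plateaus, since a lone copy can give a false negative.

For surface plasmon resonance, she immobilizes each biotinylated DNA at about 60 response units. She injects a blank and then 50, 100, 200, 400 and 800 nM protein, allowing three minutes for association and ten for dissociation, and adjusts the range to bracket each Kd. She confirms that the tag alone does not bind and that a binding-site mutant, if available, binds less.

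Question 3. How should she analyze and report the results?

Answer. She fits equilibrium response against protein concentration P with R = Rmax × P/(Kd + P), or takes Kd = koff/kon if simple kinetics fit. Preference is a ratio of apparent Kd values, and binding too weak to fit gets only a lower bound on Kd. Similar values throughout would support nonspecific binding among these DNAs.

If the assays disagree, buffer or immobilization could contribute, so she repeats the gel with the tightest binder, subsaturating protein and graded competitor doses. Until the measurements are done, preference remains undetermined. Neither assay establishes targeting in cells.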